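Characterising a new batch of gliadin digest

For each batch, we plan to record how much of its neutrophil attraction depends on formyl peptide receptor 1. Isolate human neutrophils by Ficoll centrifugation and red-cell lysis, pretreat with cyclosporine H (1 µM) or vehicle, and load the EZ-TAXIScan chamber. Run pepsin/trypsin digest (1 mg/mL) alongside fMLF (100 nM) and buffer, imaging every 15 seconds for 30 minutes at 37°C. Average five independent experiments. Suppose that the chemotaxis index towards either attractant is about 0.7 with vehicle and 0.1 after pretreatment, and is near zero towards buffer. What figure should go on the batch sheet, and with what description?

The calculation compares the response lost after pretreatment with the response available above buffer. With buffer near zero, this is (0.7 − 0.1)/(0.7 − 0), or about 86%. The fMLF control gives the same value.

Assigning that loss to formyl peptide receptor 1 (FPR1) assumes that the cells can still migrate. Both attractants are inhibited, so these indices alone would also fit a general impairment. However, that impairment would have to abolish most directed movement during a short exposure. Cyclosporine H is a well-established competitive FPR1 antagonist, and 1 µM is an ordinary selective concentration at which responses to unrelated attractants are generally preserved. It also lacks the strong cyclophilin and calcineurin effects of cyclosporine A, and the vehicle control covers the solvent. General impairment is therefore an unlikely explanation. A run towards IL-8 or leukotriene B4 could document this, but the figure need not wait for it.

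The remaining index of 0.1 could be mistaken for an FPR1-independent component. Yet fMLF, which acts essentially through FPR1 at this concentration, leaves the same residue. Incomplete competitive blockade or the measurement floor readily explains it, so the remaining 14% should not be assigned to another receptor. Equally, the index measures directionality and is not a linear measure of receptor signalling, so the percentage belongs with its assay conditions.

The batch sheet should give about 86%, described as follows: "Neutrophil chemotaxis towards digest (1 mg/mL) is predominantly FPR1-dependent, with approximately 86% inhibition by 1 µM cyclosporine H (index 0.7 to 0.1, buffer near zero, five independent experiments). Inhibition matches that of 100 nM fMLF, and no FPR1-independent component was resolved."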